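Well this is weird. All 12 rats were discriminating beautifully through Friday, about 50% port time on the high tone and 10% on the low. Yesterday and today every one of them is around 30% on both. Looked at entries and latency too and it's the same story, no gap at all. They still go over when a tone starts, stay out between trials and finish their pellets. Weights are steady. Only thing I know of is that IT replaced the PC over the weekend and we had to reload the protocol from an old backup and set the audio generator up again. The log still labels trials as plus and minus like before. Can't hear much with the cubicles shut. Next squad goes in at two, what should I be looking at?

My bet is that both trial types now play the same tone. The rats clearly hear something, and the log only records what the program intended. Before two, check these in an empty box:

1. Open the cubicle and run plus and minus trials from the actual protocol. Measure each with a phone spectrum app, or an ultrasonic microphone if the tones approach 20 kHz. If they match, correct the generator setup and the frequency commands.
2. If they differ, compare frequencies and levels with Friday's records, since the backup may contain older settings.
3. Watch several trials to confirm that pellets follow only the high tone. An old version could reward both or choose the sound independently of the label. A straight reversal is less likely, as it should initially have produced a reversed gap.

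Ask IT for the old PC or its drive, which is your surest source of working settings. Verify every box, and if you can't fix it by two, postpone the squad and feed as usual. A missed day costs less than more training with uninformative cues.

Flag yesterday's and today's sessions and exclude them once the fault is confirmed. Expect the gap to return within a few correct sessions, and regain baseline before any testing.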